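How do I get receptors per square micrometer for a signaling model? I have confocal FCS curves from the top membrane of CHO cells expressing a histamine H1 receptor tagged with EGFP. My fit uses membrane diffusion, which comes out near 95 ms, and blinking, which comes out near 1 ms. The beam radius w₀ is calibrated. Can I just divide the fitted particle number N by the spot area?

That could overestimate the density. Your "blinking" may be receptor diffusing on intracellular membranes within the focus, which requires no free EGFP.

Double the pinhole diameter. If the 1 ms time barely changes, keep your model. If it lengthens, refit with

G = (1/N)·P·[(1 − f)·g2D + f·g3D] + offset,

where g2D is your software's membrane diffusion term, g3D is fast three-dimensional diffusion, and P is photophysics, initialized at 5–10 µs. The apparent surface density is then (1 − f)·N/(πw₀²). This assumes that internal and surface particles are equally bright, so state that alongside your number.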